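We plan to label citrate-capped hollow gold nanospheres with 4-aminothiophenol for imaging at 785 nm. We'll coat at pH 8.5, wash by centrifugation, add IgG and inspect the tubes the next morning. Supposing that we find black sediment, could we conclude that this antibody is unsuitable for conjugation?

Before the antibody arrives, you will already have replaced some of the ions that make these particles repel each other. Any suspension that relies on charge can collapse at such a step, and a later ingredient may take the blame. If your reporter displaces citrate without maintaining the charge, you could discard a perfectly good IgG.

On solid citrate gold, stability follows the substituent's Hammett constant, however hydrophilic the group looks. Amino, a strong electron donor with σp of −0.66, causes rapid precipitation, while electron-withdrawing groups keep the surface negative. For hollow spheres that is only a suspicion, so test it without antibody. Spin and resuspend an uncoated portion, an amino-coated one and a nitro-coated one, then compare their extinction spectra and zeta potentials. If only the amino portion fails, the reporter is responsible. In that case shortlist nitro (0.78) and cyano (0.66), choose between them by spectrum, and try the same IgG again.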